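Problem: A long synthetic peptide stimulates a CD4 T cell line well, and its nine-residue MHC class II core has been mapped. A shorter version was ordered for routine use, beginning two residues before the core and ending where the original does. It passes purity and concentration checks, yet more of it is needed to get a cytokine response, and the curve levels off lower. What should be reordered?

Reorder with four native residues before the core. If the first core position, P1, is residue n, start at n − 4, called P-4. Starting at P-2 preserves the conserved backbone hydrogen bonds, but residues farther out can contribute severalfold to potency. Glycine padding only partly replaces them, because side chains matter as well as length.

Keep this flank even if it overlaps another binding register, since cutting can cost more than the competition does. Remove a competing P1 within the flank only if testing shows a benefit or you need a single register. Leave the core native.

To confirm the cause, titrate the original alongside peptides starting at P-4, P-3 and P-2, plus a control with glycines at P-4 and P-3. Hold the C-terminus and terminal chemistry constant. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), and accept a shorter peptide only if both EC50 and maximum hold across repeats.

The P-4 default rests on one allele and mainly one epitope, so yours may tolerate less.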